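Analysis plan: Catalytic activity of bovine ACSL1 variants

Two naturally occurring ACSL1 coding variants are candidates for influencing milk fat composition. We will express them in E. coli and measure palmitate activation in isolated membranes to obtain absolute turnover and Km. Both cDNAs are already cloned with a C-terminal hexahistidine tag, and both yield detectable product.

Primary measurements will use new constructs with unmodified C-termini. In the related human ACSL6, a short tag at that end can reduce activity per enzyme by about an order of magnitude relative to an N-terminal tag. Product remains detectable, so our present signal does not establish native turnover. Neither would agreement with published C-terminally tagged enzymes.

Each full-length variant will receive an N-terminal hexahistidine tag and short linker, with a stop codon directly following the native coding region. Whether bovine ACSL1 suffers the same penalty is uncertain, and findings elsewhere are mixed. We will test this by expressing the new, existing and untagged forms in separate cultures alongside empty vector.

Reactions will contain about 0.1 mM Triton X-100 and ATP optimized within 1–20 mM, with conversion below 20%. We will subtract vector background, divide by ACSL1 monomer plus dimer detected with one ACSL1 antibody, and fit Vmax and Km. If tagging shifts either parameter, the variant comparison will rest on the untagged proteins.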